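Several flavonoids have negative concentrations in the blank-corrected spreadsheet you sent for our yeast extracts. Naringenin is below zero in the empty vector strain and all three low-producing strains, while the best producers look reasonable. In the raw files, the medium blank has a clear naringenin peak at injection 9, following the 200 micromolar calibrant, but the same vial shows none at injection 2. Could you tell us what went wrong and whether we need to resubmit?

This looks like carryover in our run, and you shouldn't need to resubmit. The medium blank was clean at injection 2, so its peak at injection 9 almost certainly came from the 200 micromolar calibrant just before it. Using that injection in the blank correction would subtract too much from every sample, pushing the low ones below zero. I'm sorry, we should have caught that before sending the spreadsheet.

Please set those values aside for now. The best producers will be underestimated by the same absolute amount, although it matters less for them, and any fold changes against the empty vector are unreliable. The negative values don't mean that your three low producers make nothing.

We'll redo the correction using injection 2 and compare the two blank injections for each of the other flavonoids. Any that appear only at injection 9 have the same explanation. If one appears in both, it may really be in the medium, and if it appears in neither, we'll check the integration and calibration intercept. The revised sheet will show uncorrected and corrected values, with results below the detection or quantification limit labelled as such.

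Recalculating won't remove carryover into the samples themselves, so we'll also check those injected straight after a high calibrant or a strong producer, where it could create a false positive. We'll reinject any at risk, along with the empty vector and low producers, using a stronger needle wash and running from low to high concentration. Two or three solvent blanks after the top calibrant will confirm the cause and show whether the wash clears it.

We would only need more material if too little extract remains or it has deteriorated, so please keep any spare extract or culture samples frozen and dark. In the meantime, you can go ahead with shortlisting your best producers, since subtracting the same amount from each doesn't change the order of their measured concentrations.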